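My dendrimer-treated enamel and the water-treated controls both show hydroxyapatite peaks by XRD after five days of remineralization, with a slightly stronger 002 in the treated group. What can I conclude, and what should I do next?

You can't conclude much yet, because enamel itself is hydroxyapatite and dominates both patterns. A stronger 002 is consistent with new growth aligned along the c axis, but tooth variation, polishing depth or mounting could also explain it.

- Start with your existing scans and compare the 002/211 area ratio (about 25.9° and 31.8° with copper radiation) across teeth, fitting the overlapping peaks.
- Next, examine fractured cross sections by SEM for a new layer continuous with the enamel. If both groups carry disordered deposits, spontaneous precipitation may be masking the dendrimer's effect, so try about six days in a milder medium, such as artificial saliva, before rejecting it.
- Repeat with slabs paired from at least five teeth, scanning before and after at 0.5 to 1° grazing incidence. Mask part of each as a baseline, and add microhardness.

If water replaced the mineralizing solution in your controls, include uncoated slabs in that solution to isolate the dendrimer's effect.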